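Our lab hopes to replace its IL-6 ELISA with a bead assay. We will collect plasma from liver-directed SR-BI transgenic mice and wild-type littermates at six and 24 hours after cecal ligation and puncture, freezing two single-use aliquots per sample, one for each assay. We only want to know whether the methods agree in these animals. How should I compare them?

Freeze-thaw damage is the familiar concern, but each aliquot will be thawed just once. Your mice do call another to mind, since an organ that consumes extra circulating material can leave others short. Hepatic SR-BI overexpression can nearly exhaust adrenal lipid, probably by diverting HDL cholesterol, and limit corticosterone during sepsis. An immune explanation of survival would need steroid and vehicle arms in both genotypes.

To mislead you, though, that deficit must differ between the things being compared. It may well change a mouse's IL-6, but both assays receive that same mouse's plasma, and you aren't asking why the concentration is what it is.

Go ahead with a standard method comparison. Decide beforehand how much disagreement is acceptable, run duplicates within each assay's working range, and plot the difference between log concentrations against their mean. Switch if the bias and limits of agreement fall within your tolerance.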